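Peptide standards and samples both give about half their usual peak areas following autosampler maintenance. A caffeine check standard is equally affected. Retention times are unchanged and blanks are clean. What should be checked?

The autosampler is most likely delivering about half the intended volume. Check in this order, reinjecting caffeine after each fix:

1. Purge the syringe or metering device and prime the wash lines, since trapped air is common after servicing.
2. Confirm that the installed loop and syringe match the software configuration, and that injection volume and mode are unchanged.
3. Inspect the needle seat, rotor seal and disturbed fittings for leaks, and reseat or replace them.
4. Check needle depth and look for a partial blockage. Normal areas from a fuller vial implicate depth.

To confirm the draw, weigh a vial of water before and after ten 10 µL injections. It should lose about 100 mg. If so, look for downstream leakage or changed detector settings. Once fixed, recalibrate and rerun affected samples.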